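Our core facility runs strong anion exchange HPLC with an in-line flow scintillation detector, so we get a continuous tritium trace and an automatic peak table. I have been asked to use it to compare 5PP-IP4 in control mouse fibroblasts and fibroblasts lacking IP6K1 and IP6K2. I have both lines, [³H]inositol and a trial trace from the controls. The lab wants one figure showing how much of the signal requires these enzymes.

The routine approach is to accept the software's area at the expected retention time, but that can go wrong twice. The software may merge 5PP-IP4 with the earlier I(2,3,4,5,6)P5/I(1,2,4,5,6)P5 peak, whose rise in knockouts offsets the loss. Even a cleanly bounded peak seems to contain something besides 5PP-IP4. Changing the detector fixes neither problem.

1. I will establish that the edited fibroblasts have no detectable IP6K3, IP7 or IP8. Otherwise, they cannot define the IP6K-independent signal.
2. Both lines will get roughly five days of parallel labeling in inositol-free medium containing dialyzed serum, followed by cold 1 M perchloric acid extraction. I must count the lipids offline.
3. I will prepare two markers using recombinant IP6K1. Labeled IP6 plus ADP gives I(2,3,4,5,6)P5, while labeled I(1,3,4,5,6)P5 with ATP regeneration gives 5PP-IP4.
4. I will set two integration windows by hand from those markers. Everything depends on this. If the flow cell blurs the peaks together, I will use a smaller cell or collect fine fractions.
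5. In each of at least three experiments, I will calculate R = (knockout area/knockout lipid counts)/(control area/control lipid counts) for the later window.
6. My figure will show 1 − R as the share requiring IP6Ks. The legend will explain that the true share is larger if the co-eluting material increases in the knockout.

Most of the peak may well disappear, even though these cells are untreated. I will label any surviving bump as unidentified, and could use a DIPP phosphatase to ask whether it carries a pyrophosphate.

For independent support, I will run polyacrylamide gels after one hour in 10 mM sodium fluoride. Controls should build up 5-IP7, IP8 and probable 5PP-IP4. Knockouts should build up just the slower-migrating 1-IP7, which comes from PPIP5K.

My expectations derive from one pyrophosphate-rich human line on one separation system. Fibroblasts on our gradient may differ, so only our own R belongs in the figure.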